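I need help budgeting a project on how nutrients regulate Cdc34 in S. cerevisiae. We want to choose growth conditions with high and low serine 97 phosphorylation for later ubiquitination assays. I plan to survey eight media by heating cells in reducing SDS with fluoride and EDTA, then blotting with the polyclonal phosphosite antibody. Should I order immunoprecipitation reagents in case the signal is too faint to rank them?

Switch to unheated glass-bead lysis before buying anything for enrichment. It gives a phosphoserine 97 band directly from lysate, whereas your planned extraction leaves that site undetectable despite the inhibitors, and you would have nothing to rank.

Snap-freeze chilled pellets, then bead-beat in Triton buffer containing 50 mM NaF, 5 mM EDTA and protease inhibitors. Load about 50 µg in Laemmli buffer without boiling, which protects you if the loss comes from heat. Verify the band's specificity, rank the media by phosphorylated over total Cdc34, and hold off on the order.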